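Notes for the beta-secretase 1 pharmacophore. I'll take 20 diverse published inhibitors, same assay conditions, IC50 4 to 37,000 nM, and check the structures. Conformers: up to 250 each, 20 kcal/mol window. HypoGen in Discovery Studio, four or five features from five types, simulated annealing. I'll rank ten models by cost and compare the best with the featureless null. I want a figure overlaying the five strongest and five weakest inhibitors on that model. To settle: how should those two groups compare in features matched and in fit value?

Each preparation step can affect the overlay. Structure checking fixes stereochemistry, tautomers and charge, which matters because many beta-secretase 1 inhibitors engage the catalytic aspartates through a basic group. Inconsistent protonation could mislabel a feature, but it would have to affect several strong inhibitors to erase the group difference, which is unlikely with checked structures.

Conformer generation has two side effects. The 20 kcal/mol window lets weak compounds reach features in strained poses, while 250 conformers may undersample large, flexible potent ones. Either could misplace an individual compound. However, extra conformers cannot supply a missing chemical group, and HypoGen selects against models that fit weak compounds well.

The scoring itself largely settles the comparison. HypoGen makes estimated log potency rise linearly with fit, then adjusts the model to reproduce the measured activities. These span almost four log units under common assay conditions, which gives ample contrast. Provided the best model costs clearly less than the null, conventionally by roughly 40 to 60 bits or more, the extremes should separate.

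The five strongest inhibitors should therefore match all or nearly all of the four or five features, close to their centres, and have the higher fit values. The five weakest should typically miss one or two features, or match them poorly, and score lower, by roughly two to three fit units on average. Feature counts may overlap more than fit values do. Because these compounds trained the model, the figure illustrates its fit and should not be captioned as independent validation.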